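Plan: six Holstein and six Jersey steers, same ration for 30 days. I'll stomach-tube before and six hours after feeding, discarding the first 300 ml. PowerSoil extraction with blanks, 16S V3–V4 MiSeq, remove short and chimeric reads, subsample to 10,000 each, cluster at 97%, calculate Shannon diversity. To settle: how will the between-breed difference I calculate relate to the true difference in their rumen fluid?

The calculated difference should approximate the true difference in bacterial Shannon diversity at the 97% OTU level. A substantial breed difference should come through with the right sign and roughly the right size, while a small one may be unresolved with six steers per breed.

Is 10,000 reads too shallow for rumen fluid? It will miss many rare OTUs, which would matter for richness, but Shannon weights taxa by abundance. An OTU at 0.1% still yields about ten reads. The missing tail lowers the index by roughly 0.1–0.2 on a value of around 6 in natural log units. To distort the comparison, that shortfall would have to differ markedly between breeds. With the same ration and equal read depth, it should be similar and mostly subtract out, so the depth is adequate.

Discarding the first 300 ml limits saliva contamination, and both breeds share the same collection and processing. I'll report Holstein minus Jersey at each sampling time with a confidence interval, treating the steer as the replicate and its two samples as repeated measures.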